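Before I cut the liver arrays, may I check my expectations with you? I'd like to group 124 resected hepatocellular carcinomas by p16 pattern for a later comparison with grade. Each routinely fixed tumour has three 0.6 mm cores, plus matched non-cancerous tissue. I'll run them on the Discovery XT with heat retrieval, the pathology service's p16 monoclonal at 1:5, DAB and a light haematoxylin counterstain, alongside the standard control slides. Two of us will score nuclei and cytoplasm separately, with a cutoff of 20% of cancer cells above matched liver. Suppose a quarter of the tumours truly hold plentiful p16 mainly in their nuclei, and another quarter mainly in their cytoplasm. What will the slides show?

The p16 begins as a small, soluble protein that could redistribute between resection and fixation. Formalin then crosslinks it locally, and heat retrieval exposes the epitope without releasing most of the protein. Slow fixation may weaken or blur staining in some blocks, but reversing a strong compartment preference would require wholesale movement, which is unlikely in routinely handled tissue.

Coring leaves most of the tumour behind. Even so, three 0.6 mm cores usually provide roughly a thousand or more cancer cells, so plentiful, widespread p16 should comfortably clear the cutoff. Patchy tumours near 20% are the ones liable to be misclassified.

Antibody binding is then converted into DAB deposited close to the antigen, and light haematoxylin should not conceal it. Liver can contribute its own brown signal through pigment, peroxidase or, with streptavidin detection, endogenous biotin. To create a false cytoplasmic group, this would have to survive blocking and exceed the matched liver. That is unlikely to happen widely, and biotin-free detection with a no-primary array section addresses it directly. The 1:5 dilution is plausible for a clinical reagent, and the positive control will show whether it stains adequately.

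The slides should therefore show approximately the true pattern: about 31 tumours with predominantly brown nuclei, about 31 with predominantly brown cytoplasm, and mostly negative or weak matched hepatocytes. Many positive tumours will show some staining in the other compartment, so record which is stronger as well as both scores. The arrays can be cut as planned.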